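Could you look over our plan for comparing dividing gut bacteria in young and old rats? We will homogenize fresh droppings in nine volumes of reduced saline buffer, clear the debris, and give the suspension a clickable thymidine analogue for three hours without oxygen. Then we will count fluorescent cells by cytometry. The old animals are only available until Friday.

Add broth before Friday. Diluted fecal liquid probably cannot sustain replication, so both ages could read near zero. Incubate washed cells in equal parts fecal supernatant and reduced brain heart infusion, with 20 µM EdU, anaerobically for three hours at 37°C. This recipe rests on mouse feces alone, so first try 0, 25, 50, 75 and 100% broth on rat material. Subtract clicked no-EdU background and keep the least broth that labels about as well as pure broth. You will be comparing replication potential, which may differ from replication inside the rats.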